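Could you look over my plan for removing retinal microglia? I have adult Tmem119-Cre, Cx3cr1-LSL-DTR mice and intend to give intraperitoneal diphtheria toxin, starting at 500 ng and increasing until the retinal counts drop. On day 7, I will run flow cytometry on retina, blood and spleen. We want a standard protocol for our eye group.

Both of your driver genes are active in adult lung interstitial macrophages. These cells disappear at roughly a tenth of the dose that reduces brain microglia and recover by day 7, so your plan would miss their loss. Screen both genes across organs to choose tissues, and include lung. Give single doses of 0, 50, 150 and 500 ng, with toxin-treated, receptor-negative littermates as controls. Take absolute counts on days 1, 3 and 7, separating interstitial from alveolar macrophages. The brain figures may not hold for retina, so measure its response in the same animals.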